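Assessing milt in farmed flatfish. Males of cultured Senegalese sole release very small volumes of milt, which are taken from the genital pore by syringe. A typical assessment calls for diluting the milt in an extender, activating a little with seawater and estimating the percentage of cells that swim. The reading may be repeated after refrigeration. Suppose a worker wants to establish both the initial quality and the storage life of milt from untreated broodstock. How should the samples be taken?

The timing of dilution is the key choice. Sole milt taken into an empty syringe and diluted a few minutes afterwards is less motile than milt that enters extender immediately, and it is less likely to retain any motility after 6 or 24 hours of refrigeration. Premature activation by urine is a likely explanation, but the cause is unsettled, so apparently clean milt is handled in the same way.

A 1 ml syringe is first charged with 200 µl of modified Leibovitz medium. The male is anaesthetized with 60 mg/l MS-222, the testes are gently massaged, and pressure is applied along the ducts towards the pore. The worker draws 50 µl of milt, with any accompanying urine, directly into the medium and places it over ice.

Motility is scored by adding 19 µl of seawater to 1 µl of sample, and milt with little or no movement is rejected for use. Because motility declines within 6 hours even when chilled, aim to make the initial reading within 30 minutes, and hold the remainder at 4°C for storage readings.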